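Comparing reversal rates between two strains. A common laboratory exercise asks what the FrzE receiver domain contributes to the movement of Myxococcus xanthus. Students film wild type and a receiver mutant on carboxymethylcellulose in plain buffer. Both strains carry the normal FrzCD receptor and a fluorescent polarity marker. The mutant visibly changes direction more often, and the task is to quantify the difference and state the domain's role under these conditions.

Compare the rates directly, and read the increase as the loss of an inhibitor. For each strain, divide marker-confirmed reversals by tracked time, then report the mutant-to-wild-type ratio with its uncertainty across cultures. Reversal counts can mislead when a missing brake is combined with strong activation, from a high isoamyl alcohol dose or a hyperactive receptor, because switching then collapses, probably from excess signal. These cells have a normal receptor, receive no stimulant and are switching briskly. The ordinary interpretation therefore holds, and no rescue experiment is needed.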